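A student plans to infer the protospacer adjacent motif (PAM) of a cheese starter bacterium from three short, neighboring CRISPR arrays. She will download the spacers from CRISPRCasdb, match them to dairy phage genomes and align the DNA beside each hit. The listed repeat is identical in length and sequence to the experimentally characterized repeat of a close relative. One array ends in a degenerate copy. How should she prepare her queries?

**1. When do downloaded spacers need correcting?**

They need it when annotation cuts the repeat short, leaving a block, sometimes about eight bases, on every spacer. Strict matching can then lose targets, and shifted flanks can miss the PAM.

**2. Could that apply here?**

No. Her repeat matches the characterized one over its entire length, so none of it has been left in the spacers.

**3. Do the short arrays or the degenerate copy justify trimming?**

Neither does, and trimming would remove real spacer sequence. She should search and extract flanks using the database boundaries.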